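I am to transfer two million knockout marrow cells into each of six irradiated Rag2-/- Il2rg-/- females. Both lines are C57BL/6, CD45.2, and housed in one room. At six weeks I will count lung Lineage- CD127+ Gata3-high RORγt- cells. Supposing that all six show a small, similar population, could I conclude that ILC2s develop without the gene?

I would be assigning these cells to the graft solely because the recipient is supposed to have none. Nothing in the stain shows where they came from. Whenever a starting point is assumed to be empty, anything already there gets credited to what was added. Agreement between replicates is no help, since a background can be steady too.

Here, host and donor share CD45.2, so leftover host cells would count as knockout output. I could report reduced development when the block is complete.

These hosts can in fact keep a few Lineage- CD127+ cells in the lung, some Gata3-high, though lacking ST2 and CD25. Not every lab finds them, so I need to measure them in our colony. I will add untransplanted hosts and wild-type marrow recipients, irradiated and stained alongside, and confirm engraftment through B or T cells. My final gate will require ST2 and CD25, and should be essentially empty without a graft and well populated with wild-type marrow. Knockout counts clearly above background there would support ILC2 development. Gata3-high cells without those markers stay inconclusive until I sort and genotype them.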